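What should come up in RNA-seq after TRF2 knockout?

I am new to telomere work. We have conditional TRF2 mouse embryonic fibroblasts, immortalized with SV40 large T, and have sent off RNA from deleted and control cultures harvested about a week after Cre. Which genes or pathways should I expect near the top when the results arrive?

Best answer: Expect Cdkn1a and the p53 target set to be clearly up, along with a halt in growth. People often leave these off because large T inhibits p53. But the protein is still made, and persistent damage at so many telomeres probably activates more than large T can hold back.

Run enrichment for the Hallmark p53 set on your ranked genes, and see whether Mdm2 and Gdf15 follow Cdkn1a, which has other inducers. Do that before attributing anything to inactive p53. Evidence on magnitude is thin, so measure yours by qPCR.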